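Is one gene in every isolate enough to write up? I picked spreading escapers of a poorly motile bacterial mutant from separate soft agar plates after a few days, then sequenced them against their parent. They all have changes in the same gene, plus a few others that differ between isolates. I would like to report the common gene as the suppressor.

Not yet. Soft agar can select faster spreaders even from motile wild type, so your gene may reflect adaptation to the plate. Take independent wild-type colonies through identical selection, purify their edges, and sequence those isolates and their unselected parent. Genes that gain mutations in both backgrounds are probable assay adaptations, although they could still contribute to rescue. Then group the changes found only in your escapers by pathway, because those scattered hits may converge on the real suppression mechanism. Call them candidates until you have rebuilt them in the original mutant.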